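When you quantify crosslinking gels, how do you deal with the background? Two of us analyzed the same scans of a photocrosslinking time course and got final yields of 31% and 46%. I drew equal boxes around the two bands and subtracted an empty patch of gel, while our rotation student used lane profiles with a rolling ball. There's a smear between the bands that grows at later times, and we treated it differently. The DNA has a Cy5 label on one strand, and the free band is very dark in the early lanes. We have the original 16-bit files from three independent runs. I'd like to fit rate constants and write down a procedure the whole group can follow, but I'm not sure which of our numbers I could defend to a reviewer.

I wouldn't defend either number yet, though lane profiles are the better starting point. The smear probably explains most of the gap: it grows with time, so it is likely reaction-derived, and a rolling ball subtracts part of it as background.

First check the early free bands for saturation in the original files, since clipping inflates apparent yields. Look for flat tops and pixels at the scanner's ceiling. Rescan if possible, or exclude those lanes. A dilution series will establish the linear range.

For the group procedure, take full-width lane profiles and subtract a baseline from an empty lane or signal-free regions. Define free, smear and product zones once, using the unirradiated and final lanes. Report product divided by total lane signal, with smear as a separate fraction. Product plus smear gives an upper bound. Irradiated controls lacking the crosslinker will show whether the smear is photodamage, while gentler sample heating tests for adduct breakdown. Watch total intensity too, because Cy5 can bleach.

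Fit each run to a single exponential with a floating plateau, check the residuals, and report the mean and standard deviation of the three rate constants. Repeat with the smear included to show whether it matters. Finally, both of you should reanalyze the same scans blind, aiming to agree within a few percentage points.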